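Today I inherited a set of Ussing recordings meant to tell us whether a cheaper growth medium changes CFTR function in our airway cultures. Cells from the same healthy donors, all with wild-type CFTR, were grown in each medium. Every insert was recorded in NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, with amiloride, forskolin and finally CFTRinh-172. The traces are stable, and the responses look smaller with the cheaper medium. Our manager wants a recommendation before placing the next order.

A rushed verdict would blame the small responses on the recording saline and throw away usable data. I can see the temptation, because the recipe has no phosphate. That omission matters when the current comes from corrector-rescued F508del-CFTR, which can lose more than half its signal while the wild-type reference holds steady. For such cells I would want millimolar phosphate in the baths and sodium on the apical side.

Every insert here, however, carries wild-type CFTR, whose current is not detectably reduced by leaving phosphate out. There is no rescued mutant anywhere in the comparison, so I have no reason to repeat the recordings or rescale them.

I will do the ordinary analysis. For each insert I will subtract the current after CFTRinh-172 from the plateau just before it and divide by membrane area. Then I will average replicates within each donor and medium, check resistances for damaged inserts, and compare the media as donor pairs. If the cheaper medium consistently gives less current, I will recommend keeping our present one.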